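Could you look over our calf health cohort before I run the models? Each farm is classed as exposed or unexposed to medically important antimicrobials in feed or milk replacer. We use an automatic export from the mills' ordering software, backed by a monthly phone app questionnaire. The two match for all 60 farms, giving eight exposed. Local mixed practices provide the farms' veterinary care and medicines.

Check the 52 "unexposed" farms first. Premixes sold by those practices never enter mill software, and farmers may leave them out of questionnaires too, so matching sources can both overlook perhaps half the exposed farms. That fraction is uncertain, so find your own. Request every practice's prescriptions and sales, and trace each prescription to a mill order, a clinic sale or no purchase. Reclassify farms with clinic purchases, noting that buying does not prove feeding, and list unfilled prescriptions separately. Until then, describe exposure as "at least eight farms".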